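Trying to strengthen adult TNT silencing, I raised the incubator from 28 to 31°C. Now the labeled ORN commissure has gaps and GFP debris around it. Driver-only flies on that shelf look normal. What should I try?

Drop to about 27.5°C, use older adults and keep the induction short. Gaps with GFP debris suggest that the axons are degenerating. TNT can do this to adult ORNs, especially in young flies, and with GAL80ts the temperature sets the dose, so 31°C probably added both more toxin and heat stress. Your healthy driver-only flies argue against heat alone. Fragmented axons are unlikely to recover, so start a fresh cohort.

Assuming you're using GAL80ts, raise the flies at 17°C and keep them there for about eight days after eclosion. The best age and temperature may vary with the driver, so split age-matched adults between 27.5 and 31°C, and dissect about ten brains per group after two, four and five days, scoring damage blind. Include unshifted siblings to catch leaky expression, and inactive TNT flies to control for the extra protein. Check the shelf with a thermometer in a vial of water, since it may run warmer than the display.

If damage builds over time only with active TNT, work at a point before beading appears. If inactive TNT does it too, suspect expression load or genetic background combined with heat, and stay cooler. If unshifted flies have gaps, add a second GAL80ts copy. Dissection can also tear the commissure, but that usually leaves one clean break that also shows in nc82, whereas degeneration produces beading along the nerve and in the glomeruli. You can check that on your existing slides today.

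Then test whether you needed stronger silencing at all. Start with about four days at 27.5°C and choose the mildest condition that blocks output. Use odor responses in projection neurons or a behavior that depends on those ORNs. Antennal recordings won't tell you, since TNT blocks release and the neurons still spike.

If you can't get a good block with intact axons, try Kir2.1, checking the anatomy again because inactivity itself can harm ORNs. If you only need silence during an assay, shibire-ts is the better tool. Treat any data from the 31°C batch as potentially reflecting axon loss as well as silencing.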